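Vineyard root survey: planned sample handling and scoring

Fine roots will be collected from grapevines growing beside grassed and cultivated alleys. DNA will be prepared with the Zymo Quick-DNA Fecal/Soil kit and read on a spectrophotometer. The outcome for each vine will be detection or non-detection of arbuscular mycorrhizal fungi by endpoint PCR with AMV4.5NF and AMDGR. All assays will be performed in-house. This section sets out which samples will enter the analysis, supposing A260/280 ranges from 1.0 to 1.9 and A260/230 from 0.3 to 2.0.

Admit low-ratio extracts according to whether they amplify, and send those with good ratios directly to PCR. In mature, colonised Garnica coffee roots, this kit produces amplifiable mycorrhizal DNA at ratios of about 1.1 and 0.3. Whether grapevine shares that behaviour remains to be checked here. If it does, an absorbance threshold would needlessly remove vines from the survey.

Each low-ratio extract will be assayed at full strength, 1:10, 1:50 and 1:250, both with and without a spike of amplifiable target DNA. A run will count only if its spike-only control is positive and its no-template control is blank.

Samples lacking any unspiked band will be handled according to the spike. Suppression will trigger cleanup or re-extraction, preceded by further dilution only where it persists at 1:250. No suppression, even at full strength, will indicate scarce or absent target and trigger a colonisation check and re-extraction.

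One product will be sequenced for identity. Any extract giving an unspiked band near 300 bp will be retained at that dilution and its vine scored positive.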